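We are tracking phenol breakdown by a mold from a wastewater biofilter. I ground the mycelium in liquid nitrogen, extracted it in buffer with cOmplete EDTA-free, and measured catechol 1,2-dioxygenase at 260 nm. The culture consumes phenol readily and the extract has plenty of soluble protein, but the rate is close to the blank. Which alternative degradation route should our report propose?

Proposing another route now could wrongly exclude an enzyme that your extraction disabled. The cocktail you used can suppress catechol 1,2-dioxygenase almost completely, and liquid nitrogen freezing can inactivate preparations of it. Both hazards are known from one yeast enzyme, so whether they apply to your mold needs a direct test.

Collect mycelium while it is consuming phenol and disrupt it with chilled beads near pH 7.5, without freezing or EDTA. Include cocktail in only half of the material. Right away, record both extracts at 260 nm in 50 mM Tris-HCl, pH 7.5, with 0.5 mM catechol at 20-25°C. Run blanks lacking extract or substrate, plus a known-active enzyme, remembering that its sensitivity may differ.

Also incubate some cocktail-free extract with cocktail, as concentrated and for as long as before. If leaving it out uncovers activity and putting it back lowers it, report that the mold has this activity and remeasure earlier samples. Should the fresh, cocktail-free extract do nothing, look into iron loading and substrates such as hydroxyquinol, though cleavage of that compound would not itself exclude a catechol dioxygenase.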